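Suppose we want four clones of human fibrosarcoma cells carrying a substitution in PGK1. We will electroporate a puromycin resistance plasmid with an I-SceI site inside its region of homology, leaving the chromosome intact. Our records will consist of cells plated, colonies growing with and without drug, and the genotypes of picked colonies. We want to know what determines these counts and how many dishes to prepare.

Of N cells plated, a fraction p can form colonies, which we measure by plating about 500 without drug. If a fraction f of those integrates donor, the resistant count is C = Npf, so f = C/(Np). Only a fraction t of these colonies is targeted, and a fraction r of those keeps the edit. Four edited clones therefore require, on average, 4/(Npftr) dishes.

Both f and t depend on DNA surviving delivery as well as having free ends. Digesting beforehand supplies ends, yet can lower f roughly threefold and push t below detection. We therefore deliver circular donor with a source of nuclear-localized I-SceI.

Repair can replace sequence near the break with the chromosomal version, so r depends on spacing. Expect roughly one fifth at 0.3 kb and two thirds at 1.2 kb, beyond which we have no guidance. We choose 1.2 kb.

Assuming Np = 100,000, f = 0.001 and t = 0.001, we need 60 dishes. These inputs are thinly supported, so we should check them in a pilot with total DNA matched between conditions.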